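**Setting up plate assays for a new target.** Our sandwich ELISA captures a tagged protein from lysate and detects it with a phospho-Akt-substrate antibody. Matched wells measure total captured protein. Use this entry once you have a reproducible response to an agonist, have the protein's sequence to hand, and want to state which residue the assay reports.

1. Map agonist-responsive sites by mass spectrometry and record unobserved regions, because sequence alone does not show what is phosphorylated.
2. Keep every responsive site with nearby upstream basic residues. This matters most, because the antibody can bind without the −5 arginine and each well pools all binding. With several candidates, expect signal even after mutating the only perfect match.
3. Assay wild type, single mutants and combinations, with and without agonist. Divide phospho-readings by total readings to correct for capture. Report the mutant's agonist-induced rise over the wild-type rise, since motifs cannot predict this fraction.
4. Add substitutions until the rise reaches background, then test function, because misfolding could also remove signal.
5. Reinstate sites singly before labelling the assay, since some members of the set may go undetected.
6. Verify endogenous sites with site-specific antibodies. These should lose signal with one matching substitution.
7. Establish the kinase with inhibitors or knockouts and control substrates, because antibody binding does not identify it.

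This guidance rests on limited blot evidence, so run the panel for each new target or antibody.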